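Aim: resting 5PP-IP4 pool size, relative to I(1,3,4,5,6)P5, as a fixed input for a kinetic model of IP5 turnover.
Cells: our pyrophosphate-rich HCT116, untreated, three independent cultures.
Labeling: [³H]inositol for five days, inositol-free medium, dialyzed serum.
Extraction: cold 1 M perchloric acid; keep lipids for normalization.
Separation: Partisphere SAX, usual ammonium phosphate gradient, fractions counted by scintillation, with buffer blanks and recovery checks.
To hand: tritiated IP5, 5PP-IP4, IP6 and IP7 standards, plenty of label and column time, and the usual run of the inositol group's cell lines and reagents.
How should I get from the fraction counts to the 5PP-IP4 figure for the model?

Five days of labeling should bring IP5 and 5PP-IP4 close to the same specific activity, and each has one inositol ring, so their count ratio is a molar ratio with no phosphate correction. Lipid normalization cancels within a sample. Cold extraction limits pyrophosphate hydrolysis, and your recovery checks can account for losses and for salt quenching along the gradient.

The harder matter is which counts belong in the numerator. The standard is a single compound, whereas the extract contains every labeled inositol phosphate in the cell. 5PP-IP4 carries six phosphates, as do the far more abundant IP6 and any other PP-IP4 isomers, and SAX separates largely by charge. A small IP6 shoulder or a coeluting isomer could supply much of the apparent peak, even in pyrophosphate-rich cells. Buffer blanks contain neither, and three cultures would reproduce the same excess. Matching the standard's retention time therefore leaves a real risk of fixing an inflated value in the model.

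A better blank is an extract that retains those neighbors but lacks 5PP-IP4. Since IP6 kinases make it from IP5, label IP6K1/2 double-knockout HCT116 alongside your cultures, assuming the group has them. An IP6K inhibitor is the fallback, though depletion may be incomplete. Collect fine fractions across the window defined by your standard, and use loss of IP7 in the same trace to confirm depletion.

If that window falls to baseline, use your untreated counts after ordinary background subtraction. If a modest signal remains, subtract it too, scaling by IP6 for a shoulder or by lipid counts for a distinct peak. Divide the recovery-corrected result by the corrected IP5 counts from the same untreated culture, and give the model the mean and spread of the three ratios. If most of the signal remains, the difference is too uncertain to fix, and it should enter the model only as an upper bound.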